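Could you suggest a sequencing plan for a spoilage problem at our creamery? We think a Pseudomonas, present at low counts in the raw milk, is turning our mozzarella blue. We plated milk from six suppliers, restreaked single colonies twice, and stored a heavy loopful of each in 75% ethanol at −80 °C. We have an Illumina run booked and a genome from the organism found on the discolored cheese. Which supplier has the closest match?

Shotgun reads arise from whatever DNA is in the tube, roughly in proportion to its amount. When the tube holds milk, the cow's cells typically supply over 95% of the reads, and a scarce bacterium can be missed. That calls for selective host lysis before extraction, which is worth trying even after storage in ethanol.

Your tubes hold restreaked colonies. Plating left the cow's cells behind, so there is no host DNA to remove, and depletion could only cost you material. Use ordinary total DNA extraction.

1. Thaw and mix each tube, pellet the cells at 16,000 × g, and remove the ethanol thoroughly.
2. Resuspend the pellet in the buffer of your usual bacterial genomic DNA kit and follow its protocol. Carry a blank alongside.
3. Measure the DNA by fluorometry and prepare standard libraries.
4. Sequence to about 50-fold coverage. The number of read pairs needed is genome size times coverage, divided by bases per pair. For a 6 Mb genome and paired 150-base reads, that is one million pairs per isolate.
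5. Trim the reads and classify them with Kraken2 to check the genus and look for mixed cultures. Follow up unexpected hits with BLAST and compare them with the blank.
6. Map each isolate's reads to the genome from the cheese, call SNPs with the same filters throughout, and divide the SNP count by the number of covered bases. Check that most of the reference is covered, since a distant relative may align only in conserved regions.

The isolate with broad coverage and the fewest SNPs per covered base is your closest match. Treat it as a lead, because farms can share strains and one colony does not represent everything in a supplier's milk.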